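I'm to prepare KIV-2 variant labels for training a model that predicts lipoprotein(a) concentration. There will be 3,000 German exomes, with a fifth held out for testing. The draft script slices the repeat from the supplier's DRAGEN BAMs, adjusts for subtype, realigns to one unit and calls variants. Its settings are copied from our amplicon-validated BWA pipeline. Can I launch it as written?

The realignment looks like a fresh start, but it acts on a shortlist drawn up elsewhere. A second round of judging can only consider those who passed the first. Whoever was wrongly excluded stays excluded, and whoever slipped in now looks legitimate.

My shortlist is the set of reads that DRAGEN placed in KIV-2 rather than in a similar kringle. Missing reads could remove real variants from my labels, and foreign ones could add false variants. The model might then learn the supplier's mapping habits. The held-out samples wouldn't expose that, since they share the same history. I don't know how large the error is for this supplier, only that our validation never measured it.

So I won't launch yet. Realigning to one unit doesn't erase the genome alignment, and even a reimplementation of BWA would need checking. I'll add a first stage that groups each full BAM by read name, writes paired FASTQ, and maps everything to the whole genome with our validated version, options and reference. Converting only the slice would preserve the shortlist. I'll drop that stage only if a subset run with and without it gives matching calls.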